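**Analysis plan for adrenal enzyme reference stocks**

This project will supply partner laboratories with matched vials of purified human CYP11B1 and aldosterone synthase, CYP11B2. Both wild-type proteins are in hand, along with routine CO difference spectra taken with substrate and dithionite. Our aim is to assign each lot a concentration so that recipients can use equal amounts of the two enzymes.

Both enzymes are incompletely reduced by dithionite, and saturating substrate does not cure this in CYP11B1. Because unreduced heme gives no CO response, we will regard the existing values as lower bounds.

**Ferric measurement.** We will dilute each lot to roughly 1 µM and add 400 µM 11-deoxycorticosterone. Once the peak sits near 392 nm and further steroid changes nothing, we will calculate the stock in µM as A393 × dilution / 0.096, using 1 cm cells.

**CO measurement.** Separate samples will receive 5 mM Cymal-5 without substrate, followed by dithionite and then CO. We will inspect absolute spectra at every stage. Acceptance requires a fully developed 448 nm band without residual features at 392 or 420 nm. Passing samples will be calculated from the CO-minus-reduced spectrum as (ΔA450 − ΔA490) × dilution / 0.091.

**Assignment.** Cymal-5 allows complete conversion of wild-type CYP11B1, but its benefit for CYP11B2 is unproven and will be judged from those spectra. Pure lots that fail conversion will carry the ferric value, labeled as using a general coefficient and possibly including inactive heme.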